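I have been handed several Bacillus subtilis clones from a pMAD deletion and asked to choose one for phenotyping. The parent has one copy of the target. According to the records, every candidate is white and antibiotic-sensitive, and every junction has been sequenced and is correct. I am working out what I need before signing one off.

These records describe the native locus and the vector, but my claim concerns the whole genome. A clone can pick up the target elsewhere during construction, and that copy, if expressed, could hide the phenotype. The evidence is slight, but checking is cheap.

I will amplify each candidate with two target-specific primers lying wholly within the removed stretch, alongside parental DNA and a no-template reaction. I will also amplify an unrelated locus from each preparation, so that a blank means something. I will sign off only a clone with no internal band and sound controls.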